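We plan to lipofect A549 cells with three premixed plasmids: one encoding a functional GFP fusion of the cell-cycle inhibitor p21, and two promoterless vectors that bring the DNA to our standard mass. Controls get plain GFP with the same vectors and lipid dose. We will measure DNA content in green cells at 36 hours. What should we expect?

The lipid itself might slow division, but your matched control accounts for that. Your design also resembles a risky one, in which a single marker stands for a whole mixture. When an effect needs several components, cells missing one escape it and weaken the average. Indeed, only about half of expressing A549 cells show all of three lipofected plasmids, so one colour normally cannot identify the complete ones.

For that to matter, however, an unmarked plasmid must supply something necessary. Your other two are promoterless filler, and the only active ingredient is joined to the fluorophore. A green cell therefore has everything you meant it to express.

Expect fewer cells in S phase than in the control. Go ahead with the single colour: set the GFP threshold on untransfected cells, exclude doublets, and compare the DNA histograms of the two green populations.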